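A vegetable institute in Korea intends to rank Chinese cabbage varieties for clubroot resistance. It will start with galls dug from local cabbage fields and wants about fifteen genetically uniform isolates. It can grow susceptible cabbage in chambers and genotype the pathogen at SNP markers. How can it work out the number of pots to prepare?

Ordinarily one would inoculate each pot with a single spore, but most of those pots may yield nothing. A usable isolate must both establish and prove uniform. If e is the fraction establishing and p is the fraction of those that pass screening, fifteen isolates require about 15/(e × p) pots.

For Alberta strains in fresh, chamber-grown canola galls, using all the spores from one washed host cell gives e near 0.9 and usually a nearly pure isolate. Similar behaviour in Korean cabbage is a reasonable expectation that needs a local check.

First raise fresh galls from the field material, and choose one mixed at two or more markers. Digest part with cellulase and pectolyase, rinse intact cells until no loose spores remain, and break each with beads. Inoculate about ten pots each with single cells, matching numbers of bulk spores, and single spores. Infection counts estimate e, and genotyping estimates p.

Scale up the treatment with the highest e × p, taking simple dilution if it does equally well. Screen every isolate, and use several per gall to rank the varieties.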